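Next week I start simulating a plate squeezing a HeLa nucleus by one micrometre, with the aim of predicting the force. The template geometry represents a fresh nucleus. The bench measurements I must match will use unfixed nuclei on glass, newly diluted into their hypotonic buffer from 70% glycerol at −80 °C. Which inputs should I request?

I should request each tested nucleus's optical width and atomic force microscopy height, then rebuild the geometry. At that stage, stored HeLa nuclei are down about a quarter in width and a third in height, so the same squeeze imposes roughly one and a half times the strain my template implies. The soft periphery and stiffer core can stay, as storage preserves that arrangement. Whether fresh modulus values still apply is undetermined. I'll use the measured dimensions and take stiffness inputs only from identically stored nuclei in the same buffer.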